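Can a pure enzyme be inhibited before anyone adds inhibitor? Human UDP-glucose dehydrogenase made in E. coli retains a bacterial metabolite resembling its natural inhibitor, even through dialysis and gel filtration. The resulting lag looks like a property of the enzyme, until an alkaline borate wash removes it.

The general difficulty is that a biological material can bring along a substitute for the substance under study. The reference condition has then had a dose already.

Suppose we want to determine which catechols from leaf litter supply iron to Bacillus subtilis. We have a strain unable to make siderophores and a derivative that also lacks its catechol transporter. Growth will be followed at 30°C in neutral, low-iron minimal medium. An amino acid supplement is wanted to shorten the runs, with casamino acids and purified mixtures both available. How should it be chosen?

The supplement enters every control, just as the enzyme preparation enters every assay. Casamino acids can bring catechol-like compounds, which in siderophore-null staphylococci deliver iron and let the parent grow while an uptake mutant fails. Whether the Bacillus transporter recognises them is a suspicion to test. If it does, ligand-free growth will be high and useful litter compounds will be underrated.

Unlike the enzyme, the hydrolysate has no validated wash, and Chelex, which removes metals, can't be assumed to remove organic carriers. Choose purified amino acids at the lowest level giving good iron-replete growth. Before screening, grow both washed strains without catechols in unsupplemented medium and with each supplement, with and without about 20 µM FeCl₃. Reject any supplement that gives the parent an advantage which iron abolishes, and confirm the transporter's involvement by complementation.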